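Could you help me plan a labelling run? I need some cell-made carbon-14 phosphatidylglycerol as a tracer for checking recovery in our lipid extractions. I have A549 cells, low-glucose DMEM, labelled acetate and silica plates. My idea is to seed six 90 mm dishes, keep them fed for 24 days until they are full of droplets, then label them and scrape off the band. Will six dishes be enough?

The 24-day wait matters more than the dish count. Unsplit A549 cells progressively lose phosphatidylglycerol synthesis and make almost none by then. Their droplets can reflect stored sterol esters in a deteriorating culture.

Seed 200,000 cells per dish with 10% serum. On day 2, replace the medium with serum-free DMEM containing 0.5 µCi/mL carbon-14 acetate, then extract the cells and separate their lipids on day 4. That favours synthesis per unit protein, but young dishes contain fewer cells. Label another dish over days 5 to 7, and compare total counts in the band before scaling up.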